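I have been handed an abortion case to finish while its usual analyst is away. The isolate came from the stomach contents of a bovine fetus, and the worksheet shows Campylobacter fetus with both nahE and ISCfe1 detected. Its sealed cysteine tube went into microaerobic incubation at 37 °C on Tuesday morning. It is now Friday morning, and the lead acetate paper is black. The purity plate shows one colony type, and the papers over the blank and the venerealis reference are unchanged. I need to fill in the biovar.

This colour arises when bacteria take up cysteine and release hydrogen sulfide, which converts the lead acetate to dark lead sulfide. Intermedius can do that, whereas biovar venerealis lacks part of the necessary transporter.

Is there any reason for me to hold the case until Sunday? There would be if the paper were unchanged. Perhaps two in ten intermedius isolates lag behind the 72-hour reading, so an early negative needs a day-five look and then transporter PCR if nothing develops. That error only runs in one direction, though, by making a producer look like a non-producer. My isolate has already shown that it is a producer.

I also want to be sure whose gas this is. Subspecies fetus would usually darken the paper, but having both markers places this isolate in subspecies venerealis. The purity plate and the two unchanged controls give me no cause to suspect a contaminant.

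I will sign it out this morning as biovar intermedius, noting a positive lead acetate test in cysteine medium after 72 hours.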